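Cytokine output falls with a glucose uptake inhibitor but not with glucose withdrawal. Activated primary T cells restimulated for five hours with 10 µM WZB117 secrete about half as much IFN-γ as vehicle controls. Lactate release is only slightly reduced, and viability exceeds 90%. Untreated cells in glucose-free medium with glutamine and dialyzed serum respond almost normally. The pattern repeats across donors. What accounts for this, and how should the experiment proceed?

The likeliest explanation is an off-target effect of WZB117, probably on respiration. In activated human CD4+ T cells, it can lower oxygen consumption well below the roughly 100 µM that fully blocks glycolysis, so there may be no selective dose. Your cells tolerate glucose removal, and the nearly unchanged lactate suggests that the drug barely inhibits glycolysis. The respiratory effect varies between labs, so check it yourself. Less likely, residual glucose or glycogen sustains the starved cells, or the drug impairs secretion rather than synthesis.

I would proceed in this order:

1. Cross glucose (0 or 10 mM) with WZB117 (0, 1, 3, 10, 30 and 100 µM), keeping DMSO, glutamine and dialyzed serum constant. Measure IFN-γ, oxygen consumption and acidification. Suppression without glucose is strong evidence of an off-target action. If respiration falls, test whether rotenone, dosed to match that drop, also lowers IFN-γ.
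2. Verify withdrawal by washing twice in glucose-free medium and measuring supernatant glucose and lactate. Lactate should fall sharply.
3. Compare BAY-876 at 10 to 1,000 nM, checking respiration too. Preserved IFN-γ despite equal or greater lactate suppression argues against a transport mechanism. If you measure uptake, use a 2-deoxyglucose assay, since 2-NBDG reports transport poorly in T cells.
4. Measure intracellular IFN-γ and CD69, comparing anti-CD3/CD28 with PMA/ionomycin. Rescue by PMA/ionomycin suggests impaired proximal signaling, while normal intracellular cytokine points toward secretion.

If suppression occurs only with glucose present, test GLUT1 deletion, bearing in mind that GLUT3 can compensate. Otherwise, drop WZB117 as evidence of glucose dependence and conclude that this five-hour response needs little external glucose.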